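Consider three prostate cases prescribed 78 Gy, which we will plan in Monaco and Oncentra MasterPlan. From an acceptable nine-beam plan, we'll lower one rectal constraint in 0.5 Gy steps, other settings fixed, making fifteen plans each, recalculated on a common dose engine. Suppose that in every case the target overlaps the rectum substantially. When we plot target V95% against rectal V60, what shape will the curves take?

Let's put rectal V60 on the horizontal axis and target V95% on the vertical. Sweeping a constraint traces a trade-off only if the two goals really compete. Here they do, because overlap tissue needs 74.1 Gy to count as covered and under 60 Gy to count as spared. We can initially trim dose from rectum outside the target, but further sparing must cool the overlap.

Could the optimizer pay somewhere we aren't plotting? It could raise the median or maximum target dose, or push dose toward the bladder, and the two systems may do so differently. To erase our trade-off, though, those changes would have to satisfy both thresholds in the same tissue, which is impossible. With other objectives fixed, they should shift the curves modestly. They matter for ranking the systems, so we should record them, but they won't overturn the shape.

We should see curves rising to the right and flattening near full coverage. As we tighten the constraint, we move left through a short shoulder into a steeper, possibly almost straight, loss of coverage. Greater overlap puts that bend at higher V60. Our 7 Gy sweep may capture only part of the curve, with some optimizer and recalculation scatter.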